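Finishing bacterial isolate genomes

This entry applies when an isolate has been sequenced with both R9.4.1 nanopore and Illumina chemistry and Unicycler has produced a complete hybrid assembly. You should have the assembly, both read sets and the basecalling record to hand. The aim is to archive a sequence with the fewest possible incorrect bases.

1. Verify deep, even Illumina coverage, because step 3 fails without it.
2. Run medaka once with the matching basecaller model, even on accurate drafts. Long reads fix errors that short-read polishing alone leaves by the dozen.
3. Always follow with NextPolish, preferably for four rounds. Medaka temporarily raises errors into the thousands, mostly as homopolymer indels, and short reads remove all but a handful.
4. Evaluate only finished sequences. Gains vary between datasets, so use both read sets to inspect differences from a version made without medaka.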